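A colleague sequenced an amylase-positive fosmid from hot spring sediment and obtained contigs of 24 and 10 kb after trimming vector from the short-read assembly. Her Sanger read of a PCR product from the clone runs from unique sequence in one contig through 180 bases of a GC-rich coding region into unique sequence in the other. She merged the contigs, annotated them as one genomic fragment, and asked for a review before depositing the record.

Split assemblies like this arise when a repeat or poorly covered stretch interrupts one insert, or when two inserts sit between two vector copies that assembly collapses and trimming removes. Either can give a normal total length, and the second would undermine any claim of linkage or shared origin. Here, though, the Sanger read crosses directly between the contigs and contains no backbone. That establishes the ordinary single-insert reading. Her merge and joint annotation are appropriate, and she can deposit the record as prepared.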